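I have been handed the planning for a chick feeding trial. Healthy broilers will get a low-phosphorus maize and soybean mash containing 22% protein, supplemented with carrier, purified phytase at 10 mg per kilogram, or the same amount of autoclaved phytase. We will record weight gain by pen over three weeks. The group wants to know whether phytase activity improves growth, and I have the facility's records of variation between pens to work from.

My first question is whether the autoclaved enzyme could help simply by being food. That can happen when an animal cannot extract nutrients properly, so that a trace of accessible protein is a real addition to what it absorbs. In that case I would expect an intermediate inactive-enzyme group and add an unrelated protein at equal mass.

These birds, though, digest protein normally, and each kilogram of mash gives them 220 g of it, mostly digestible. Another 10 mg is nutritionally trivial. I can expect autoclaved phytase to match carrier, so I will keep the three groups and size the trial for the full effect.

The pen is my experimental unit. For 80% power at a two-sided 5% level, I need about 15.7 × s²/d² pens per treatment, where s is the standard deviation between pens and d is the smallest worthwhile gain. If d equals s, that is sixteen pens, or seventeen with a small-sample allowance.

I will randomise pens, assay the finished feeds to confirm that only the active one has added activity, and compare pen means by analysis of variance. An advantage over the controls can be credited to phytase activity.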